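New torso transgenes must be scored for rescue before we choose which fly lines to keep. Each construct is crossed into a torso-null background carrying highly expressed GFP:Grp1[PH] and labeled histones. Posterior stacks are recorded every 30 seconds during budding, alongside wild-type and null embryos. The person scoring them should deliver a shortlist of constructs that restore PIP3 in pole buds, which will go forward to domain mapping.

1. Never award rescue for a bright pole. Even nulls can show a strong, widened sensor domain, so a dead construct could pass. Off-target lipid binding is a possible but unconfirmed cause.
2. Build 3D masks for each bud, because the useful contrast is local. Use dilated minus eroded bud for membrane, and eroded bud minus nucleus for cytoplasm.
3. Retain membrane pixels exceeding 105% of average perinuclear cytoplasm, and calculate mean membrane over mean cytoplasm from unprocessed intensities. Average by embryo, since sibling buds are not independent.
4. Set cycle 10 metaphase to zero and graph from −300 seconds. Score at zero, because GCL already degrades Torso in normal buds, and nulls can resemble wild type shortly beforehand.
5. Confirm by Mann–Whitney test that nulls fall below true wild type. The timing rests on little evidence, and rescue cannot be judged unless these controls separate.
6. Shortlist constructs that lift the ratio above nulls toward wild type. Require that the call survives other thresholds and is not mirrored by a general membrane marker, since pixel selection and folding also affect ratios.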